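Gut organoids from mice carrying microbes can glow more brightly with calcein than those from germ-free mice. This suggests weaker dye export, yet the tissue expresses more of the export pump. Colonisation possibly increases the enzymes that make the dye fluorescent. When a treatment may affect the reporting step, the sensible course is an assay that bypasses it.

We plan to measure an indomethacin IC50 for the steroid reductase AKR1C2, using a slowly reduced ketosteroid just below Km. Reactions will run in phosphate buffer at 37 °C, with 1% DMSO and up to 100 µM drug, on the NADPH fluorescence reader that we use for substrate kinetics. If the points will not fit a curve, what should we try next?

As with the organoids, the variable under study can change the fluorescence by a second route, and more replicates would not separate the two. Here the route is optical: indomethacin dims the NADPH that reports turnover. With the related enzyme AKR1C3, blanks can lose signal faster than slow inhibited reactions, scattering activities below zero and above 100%. Suspect this if the AKR1C2 points scatter similarly, but remember that indomethacin inhibits AKR1C2 much more weakly, so a flat or incomplete curve up to 100 µM may be real.

Success with Km does not carry over automatically to inhibition, and new calibration curves cannot mend negative rates. Measure what the enzyme makes.

1. Compare raw slopes with enzyme-free blanks at each dose. Abandon fluorescence if they are similar.
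2. Confirm that there is one product, and find an interval over which it forms linearly.
3. Stop all reactions at that time with cold acetonitrile, and add an internal standard.
4. Quantify product by chromatography and mass spectrometry, check that blanks contain none, and fit the IC50 using solvent-matched controls as 100%.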